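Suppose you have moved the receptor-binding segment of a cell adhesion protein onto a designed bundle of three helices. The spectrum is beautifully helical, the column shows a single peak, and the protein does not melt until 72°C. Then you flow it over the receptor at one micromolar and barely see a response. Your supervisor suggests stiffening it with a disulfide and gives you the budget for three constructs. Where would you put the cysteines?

Put your three bonds in three different places, and make one join the far ends of the helices entering and leaving the motif. Place the second near the graft junctions, and use the third to tie the motif to the remaining helix. For each, look for beta carbons about 3.5 to 4.5 angstroms apart and a chi-three near plus or minus ninety degrees, sparing residues that touch the receptor or shape the motif.

You probably wanted all three beside the binding site. After all, the scaffold is already folded. But apparent KD is roughly intrinsic KD divided by the fraction in the right shape, and your melting curve never measured that fraction. Think of two stiff rods: moving their far ends moves whatever they hold. That distant bond can buy you more than tenfold in affinity and beat both local ones.

The rod picture is an inference, and the evidence is too slim to say that distant bonds usually win. So titrate every variant beside the parent over a wide range, rule out covalent dimers, and let affinity and off-rate decide.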